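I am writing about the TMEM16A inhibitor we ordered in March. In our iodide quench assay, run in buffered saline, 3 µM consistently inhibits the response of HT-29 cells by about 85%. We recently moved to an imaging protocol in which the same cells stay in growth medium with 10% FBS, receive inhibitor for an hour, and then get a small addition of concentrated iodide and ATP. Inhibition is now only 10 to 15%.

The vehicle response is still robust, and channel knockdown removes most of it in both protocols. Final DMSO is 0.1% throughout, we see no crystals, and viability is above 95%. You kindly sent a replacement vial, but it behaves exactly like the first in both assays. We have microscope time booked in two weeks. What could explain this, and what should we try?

The likeliest explanation is that the inhibitor is less potent in medium, probably because serum proteins bind it, leaving too little free to block TMEM16A. Loss of compound during the hour is less likely, as is stronger ATP stimulation weakening the block.

On one plate, test 3 µM against vehicle in saline, serum-free medium and 10% FBS medium, after ten and sixty minutes, with identical iodide and ATP additions.

- If only serum weakens inhibition, rinse, treat and image without it. If serum is essential, try 1% or titrate from 3 to 30 µM, checking solubility, viability, ATP-evoked calcium and effects on knockdown cells.
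- If serum-free medium also weakens it, as can happen within minutes with some blockers, run that titration in your imaging medium for the full hour.
- If only the hour fails, dose shortly before imaging.
- If even brief treatment in saline fails, reduce the ATP.

For your booked session, the fallback is to switch cells into your original saline protocol, with inhibitor, just before imaging.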